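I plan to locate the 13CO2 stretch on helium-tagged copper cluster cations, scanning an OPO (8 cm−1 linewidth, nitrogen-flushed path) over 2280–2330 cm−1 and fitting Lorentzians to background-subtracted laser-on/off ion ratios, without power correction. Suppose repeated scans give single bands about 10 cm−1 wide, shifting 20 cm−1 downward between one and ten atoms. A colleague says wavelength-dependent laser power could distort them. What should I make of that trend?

Your colleague's mechanism is real, because helium loss depends on photon fluence as well as absorption cross-section, and an on/off ratio corrects for ion abundance but not for laser power. The question is how far that can move a band only 10 cm−1 wide.

A smooth power slope shifts a Lorentzian peak by roughly half the squared half-width multiplied by the fractional power change per wavenumber. With a half-width of 5 cm−1, a twofold change across your whole scan gives a rough shift of 0.2 cm−1. Even a twofold change within 10 cm−1 gives only about 1 cm−1. To manufacture a 20 cm−1 trend, the power would have to suppress the true peak almost completely and leave a distant wing looking like a clean, narrow band. Moreover, every cluster size sees the same power curve, so a feature imposed by the laser would tend to stay at one frequency.

Sharper power dips could come from atmospheric CO2, whose absorption grows toward the upper end of your window. However, using 13CO2 moves your bands away from the strongest ordinary CO2 absorption, the nitrogen flush removes most of what remains, and the 8 cm−1 linewidth averages over individual lines. A residual slope might nudge the highest-frequency band slightly, but it would fall far short of the trend.

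I would take the downward shift as real. Free 13CO2 absorbs near 2283 cm−1, so the natural reading is that the stretch is blue-shifted most on Cu+ and relaxes toward the free value as the charge spreads over more atoms and the interaction weakens. You can report the band centers without power correction, while treating neighboring sizes that differ by only 1–2 cm−1 cautiously. Relative intensities would need a power correction, and the widths largely reflect your laser.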